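When does a label that passed one test need another? In NMR, a carrier protein bearing the reference label ATSL can have exactly the expected mass while its flexible arm moves too sluggishly, probably because the label settles against the protein. Distances calculated from that reference can come out too long.

In peptide engineering, a FLAG-tagged substrate that suits one ring-forming enzyme can go uncyclised by another, possibly owing to its concentrated charge, and the second enzyme seems inactive. In each case, the reassuring test never examined the interaction that matters.

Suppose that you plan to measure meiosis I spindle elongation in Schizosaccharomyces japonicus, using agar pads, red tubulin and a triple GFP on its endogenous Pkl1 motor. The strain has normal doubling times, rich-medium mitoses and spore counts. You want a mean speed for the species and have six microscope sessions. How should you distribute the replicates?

Every replicate would rely on one fusion, approved under other conditions. Any contact that its bulk disrupts will be disrupted each time. Mitosis here resembles the tolerant enzyme, and spore counts the correct mass, so six sessions could yield a precise description of an impaired spindle.

In S. pombe, tagged motors that pass these controls can be partly defective in meiosis I. Pkl1-3×GFP prolongs metaphase, shortens its spindle and causes anaphase protrusions. For S. japonicus this is only a suspicion, so spend the first sessions testing it.

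1. Film tagged and untagged motors' spindles in rich-medium mitosis, mating-medium mitosis and meiosis I, every minute through breakdown.
2. Start with twenty cells per group. Seeing no defects still allows a frequency of about 15%.
3. Compare duration, length, speed and protrusions within each phase.
4. Replicate with the fusion only if anaphase matches. Otherwise, use the untagged motor.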